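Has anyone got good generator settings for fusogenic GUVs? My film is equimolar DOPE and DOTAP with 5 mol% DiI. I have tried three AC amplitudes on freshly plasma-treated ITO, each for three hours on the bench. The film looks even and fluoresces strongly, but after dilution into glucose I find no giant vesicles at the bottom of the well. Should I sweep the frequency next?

Chill the chamber first. Hold it at 3 ± 1 °C for all three hours, keeping the plasma treatment and an amplitude above what you use for DOPC. That much DiI is a structural ingredient, and from about room temperature upward it encourages neighboring bilayers to join. This probably blocks swelling, so tuning the field on the bench yields essentially nothing usable. In the cold, the full mixture is lamellar. The fix is empirical, so confirm it against an otherwise identical bench run. Finished GUVs can be viewed at room temperature.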